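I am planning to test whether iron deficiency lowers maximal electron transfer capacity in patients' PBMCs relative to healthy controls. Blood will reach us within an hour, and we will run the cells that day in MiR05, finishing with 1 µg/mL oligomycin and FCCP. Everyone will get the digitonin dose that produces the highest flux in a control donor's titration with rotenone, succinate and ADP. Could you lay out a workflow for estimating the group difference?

What stands out is that your dose comes from a reading with ADP, while your endpoint is uncoupled capacity. In fresh PBMCs that titration is biphasic, and limited evidence indicates that its peak overshoots. Too much digitonin brings uncoupled capacity (E) below ADP-stimulated capacity (P), so you could be comparing artificially low rates. Check this before recruiting.

1. Keep handling prompt and alike for the pilot, patients and controls. A day at room temperature before isolation reduces P.

2. Load 5 million cells/mL. Most per-cell rates read low at 1 million/mL.

3. Let the titration suggest candidates only. Omitting ADP gives a lower peak dose, but that needs testing too. You can begin within 3–6 µg/million cells, though at a fixed 6 you should expect E more than 20% under P in about a third of samples.

4. Most importantly, divide a healthy donor's cells and take them through the entire protocol at your candidate and a lower dose. Give digitonin with pyruvate and malate, and allow about 15 minutes. Add ADP, glutamate and succinate and record P. Add oligomycin, titrate FCCP and record E.

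5. Examine both the balance and the size of the rates. Equality is a working assumption in healthy cells, but two suppressed rates can also match. Lower the dose if doing so restores E or both. Try raising it if P is far short of E.

6. If E is far short of P at all doses, oligomycin or FCCP could be responsible. First try no more than 50 nM oligomycin and look for FCCP overshoot. Recheck digitonin afterward, because the dose pattern is not established with less oligomycin.

7. During the study, retest samples with E/P or P/E below 0.8 at adjacent doses. One donor's dose may not suit another, and a patient's gap could be biological, so do not force it shut.

Base the group comparison on the dose that gives the closest P and E with both still high.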